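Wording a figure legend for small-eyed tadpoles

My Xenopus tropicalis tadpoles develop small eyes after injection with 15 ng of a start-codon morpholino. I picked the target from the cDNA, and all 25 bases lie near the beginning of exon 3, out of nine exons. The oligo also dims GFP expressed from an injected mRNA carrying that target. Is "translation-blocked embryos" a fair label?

**Best answer**

Run RT-PCR between exons 2 and 4 on your 15 ng embryos and control-injected siblings first. Binding inside an internal exon can make it skip, even at the start codon, and your intronless reporter cannot reveal that. Look for a product shortened by exon 3's length, and for longer products retaining an intron. Use DNase and no-reverse-transcriptase controls, and sequence unexpected bands. Moving the target onto an exon–exon junction would still require testing, since limited evidence indicates that about 12 consecutive matching bases can cause retention there.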